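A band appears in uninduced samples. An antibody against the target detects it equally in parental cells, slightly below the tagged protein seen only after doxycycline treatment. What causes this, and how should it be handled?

That band is almost certainly the endogenous protein. Parental cells have no construct, so it can't be leaky expression, and the tag explains why your induced protein runs slightly higher. The system is working as intended.

Label the two bands as endogenous and tagged, and keep a parental lane on the blot. The lower band is also a handy reference for titrating doxycycline to near-native expression. An anti-tag antibody will show the transgene alone. If you need to prove the lower band's identity, knock down the target in parental cells: the endogenous protein will fade, whereas a cross-reacting band won't.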